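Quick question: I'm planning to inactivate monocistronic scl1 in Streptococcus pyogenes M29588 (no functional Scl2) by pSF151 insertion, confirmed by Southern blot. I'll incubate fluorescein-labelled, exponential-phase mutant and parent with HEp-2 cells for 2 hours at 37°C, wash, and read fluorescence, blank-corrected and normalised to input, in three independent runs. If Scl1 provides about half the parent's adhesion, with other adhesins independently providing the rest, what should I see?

pSF151 can't replicate in streptococci, so selection recovers cells in which it has recombined into the chromosome, and an internal scl1 fragment will interrupt that gene. Your fluorescence after washing, divided by input, then gives the fraction of bacteria retained, with differences in labelling brightness cancelled out.

Could the insertion shift other adhesins as well? That would need a polar effect or some regulatory feedback. Since scl1 is monocistronic, there are no cotranscribed genes to lose, and Scl1 is a wall-anchored surface protein with no obvious route to controlling other adhesin genes. Its closest potential substitute, Scl2, is already nonfunctional, and harvesting both strains in exponential phase matches their growth-dependent expression. I see no reason to expect appreciable compensation.

With independent contributions, you should see the mutant adhere at about 50% of the parent's level, clearly above the blank. For example, if 20% of the parent's input stays bound, roughly 10% of the mutant's should, with some scatter across your three runs. The remaining signal reflects the other adhesins.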